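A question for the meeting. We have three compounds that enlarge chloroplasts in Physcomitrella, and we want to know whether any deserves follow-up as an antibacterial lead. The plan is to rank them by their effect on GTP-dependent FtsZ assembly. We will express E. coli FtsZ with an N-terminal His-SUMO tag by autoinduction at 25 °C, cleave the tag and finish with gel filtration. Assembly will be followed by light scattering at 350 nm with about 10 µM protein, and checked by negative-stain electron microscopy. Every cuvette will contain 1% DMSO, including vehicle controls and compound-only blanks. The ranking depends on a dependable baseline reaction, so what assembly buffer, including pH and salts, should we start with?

The protein will be E. coli FtsZ with its tag removed, so neither the tag nor the moss origin of the hits calls for unusual conditions. At 10 µM, it should be well above a critical concentration of roughly 1 to 2 µM, leaving most subunits available to form polymer. Matched 1% DMSO should be tolerated.

Single protofilaments scatter weakly. Mildly acidic pH and several millimolar magnesium encourage enough lateral association for a useful signal, while moderate potassium supports GTP turnover. A pH near 7.5 with higher salt would be more physiological, but the smaller signal would make ranking harder. Calcium would boost scattering through heavy bundling, which could obscure compound effects.

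The main competition is between assembly and fuel consumption. Filaments should form within tens of seconds. At around five GTP per subunit per minute, the reaction consumes about 40 to 50 µM each minute, so 1 mM lasts roughly twenty minutes, with accumulating GDP weakening assembly somewhat earlier. That leaves several minutes of plateau without a regenerating system. GTP will bind only about a tenth of 10 mM magnesium, and 50 mM buffer will easily absorb the acid released.

Compound precipitation should show in the blanks, and microscopy should distinguish bundles from aggregates. Enlarged moss chloroplasts could also reflect interference with their peptidoglycan machinery, but that affects the interpretation of a negative result rather than the choice of buffer.

I would start with 50 mM MES-KOH at pH 6.5, 50 mM KCl and 10 mM MgCl₂ at 30 °C, adding 1 mM GTP once the baseline is steady and ranking on the early plateau. I am confident that this will give a dependable reaction with active protein. Before testing compounds, I would confirm that the vehicle reaction rises with GTP and falls again as it is consumed, while a matched cuvette given GDP stays flat.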